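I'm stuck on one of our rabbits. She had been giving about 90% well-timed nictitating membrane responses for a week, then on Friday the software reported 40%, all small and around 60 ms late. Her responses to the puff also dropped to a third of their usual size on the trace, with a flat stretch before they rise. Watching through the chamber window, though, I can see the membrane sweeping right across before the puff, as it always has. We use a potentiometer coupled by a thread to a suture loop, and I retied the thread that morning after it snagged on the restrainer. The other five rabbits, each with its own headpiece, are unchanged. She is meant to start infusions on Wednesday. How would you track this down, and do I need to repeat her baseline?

Your retied thread is very probably slack. The membrane has to take up that slack before the potentiometer turns, so responses look late and small, and some miss the scoring threshold altogether. The flat stretch before the puff response and the normal sweep you can see both say that her learning is intact.

I would check these in order:

- With her eye open and relaxed, compare the thread with another rabbit's, then watch a blink. If the membrane moves before the lever does, retie it just taut, without pulling the membrane out of its resting position.
- The snag may have bent the lever or loosened it on the shaft. With the headpiece off, move the thread in 1 mm steps against a ruler. The output should change immediately and evenly. If it doesn't, straighten or tighten the lever, and replace the potentiometer if a dead spot remains.
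- The suture loop may have stretched or partly pulled through. Inspect it regardless, replace it under your usual topical anesthesia if it is loose, and have the vet look at any tearing or swelling.

If the cause still isn't clear, try a known good headpiece on her. After the repair, recalibrate and give two or three puffs to confirm that the reflex has its old size and latency.

You don't need to repeat the whole baseline. Run normal sessions on Monday and Tuesday, and start infusions on Wednesday if she is back near 90% with her usual timing and amplitude. Otherwise, postpone until you have two stable sessions, because this fault looks very like a drug effect. Count Friday as a training day but exclude its measurements, since rescaling cannot recover movement that was never recorded.

On infusion days, check the thread and the reflex trace before the drug goes in, so you can trust any drop that follows.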